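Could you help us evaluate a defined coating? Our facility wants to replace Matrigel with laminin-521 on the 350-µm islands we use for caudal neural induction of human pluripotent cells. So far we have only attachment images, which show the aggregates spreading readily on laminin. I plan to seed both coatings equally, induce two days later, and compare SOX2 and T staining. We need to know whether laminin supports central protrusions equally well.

Match the coatings by coverage at induction, and start before either fills. Equal seeding can give unequal coverage when cells spread at different rates. On Matrigel, full islands mostly become domes while usually retaining a SOX2 core and T border, so your stains could agree even if neither coating produced protrusions.

Feed the morning after seeding and photograph the islands that afternoon. Divide the area under cells by the total island area. Begin when most islands are at least roughly half occupied and still have open surface, and reseed more sparsely if you miss that window. Give 10 µM SB431542 with 3 µM CHIR99021 for three days, exchanging the medium each day. Then use confocal cross-sections to separate localized protrusions on flat bases from colony-wide domes.

The timing effect is known mainly from one line on Matrigel, so it needs checking on laminin. On each coating, include coverages near 50%, 70% and 90%, plus a fully covered control. Base your decision on protrusion frequency and height on day three.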